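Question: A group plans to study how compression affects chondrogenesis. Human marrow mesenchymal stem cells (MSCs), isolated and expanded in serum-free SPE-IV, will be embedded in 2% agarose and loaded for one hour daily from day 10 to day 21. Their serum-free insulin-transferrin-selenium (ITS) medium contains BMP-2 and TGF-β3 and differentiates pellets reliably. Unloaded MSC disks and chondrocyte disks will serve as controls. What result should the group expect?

Model answer: The medium has been proven on aggregated cells and is being applied to separated ones. An aggregate provides contacts and anchorage that can suppress cell death, so success there does not show that the liquid alone meets the cells' needs. Nor can a second cell type show this, since its needs may differ.

Here the agarose separates the MSCs for ten days before loading begins. Both MSC groups may be depleted by then, while the chondrocytes look healthy. The group could conclude that MSCs respond poorly to compression, or blame the apparatus for deaths that preceded its use. No loading effect can be predicted with confidence from this design.

Serum-free ITS pellet medium can fail to sustain serum-free-expanded marrow MSCs in agarose, even though chondrocytes tolerate it. Whether lost contact is responsible remains unestablished. The remedy is empirical: adding 5% SPE-IV keeps the cells viable and lets them differentiate. The group should include it in loaded and unloaded disks from embedding to day 21, feeding daily for three days and then every two to four days. Because the dose rests on limited evidence, they should compare live/dead staining in spare undigested disks, with and without supplement, before loading starts.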